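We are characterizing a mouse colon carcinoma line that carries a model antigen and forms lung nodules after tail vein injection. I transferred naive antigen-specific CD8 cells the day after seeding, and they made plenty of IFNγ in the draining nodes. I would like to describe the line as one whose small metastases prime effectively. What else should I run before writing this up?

Writing now could credit the metastases with a response caused by dying injected cells. In melanoma, established nodules can be recognized yet generate few effectors, without growing or invading nodes.

Keep your group as a positive control and repeat the transfer a week after seeding, including unchallenged mice. Measure CD69 after 24 hours and restimulated IFNγ after five days in parallel animals. Verify clean nodes by quantitative PCR through harvest. Preserved CD69 with scant IFNγ suggests incomplete differentiation. Other groups' findings conflict, so let this experiment decide for your carcinoma.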